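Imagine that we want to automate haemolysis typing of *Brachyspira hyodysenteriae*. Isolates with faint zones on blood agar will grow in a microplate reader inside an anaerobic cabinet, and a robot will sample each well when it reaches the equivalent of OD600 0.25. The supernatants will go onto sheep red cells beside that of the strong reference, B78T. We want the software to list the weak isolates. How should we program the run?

Give the robot a second harvest. In conventional cultures of this species, an isolate can be weak on agar and at OD600 0.25, yet match B78T at 0.55. Your software would call it simply weak. The effect is unproven in microplate cultures, so take those densities as starting points and check the reader's values against a cuvette. Sample at 0.25 and 0.55, each within 0.05, alongside density-matched B78T and a known weak strain. Compare with B78T separately at each harvest, and list as simply weak only those isolates that fall short twice.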